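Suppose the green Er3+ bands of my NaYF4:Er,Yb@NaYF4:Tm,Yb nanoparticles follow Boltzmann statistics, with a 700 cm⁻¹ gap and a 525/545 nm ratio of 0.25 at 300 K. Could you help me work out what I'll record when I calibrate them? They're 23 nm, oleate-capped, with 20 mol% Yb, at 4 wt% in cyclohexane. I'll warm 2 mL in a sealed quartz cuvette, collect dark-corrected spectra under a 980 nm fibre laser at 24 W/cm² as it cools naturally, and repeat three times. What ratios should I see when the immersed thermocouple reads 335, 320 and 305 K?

You should see ratios of about 0.355 at 335 K, 0.308 at 320 K and 0.264 at 305 K.

Dividing the 700 cm⁻¹ gap by Boltzmann's constant gives 1007 K, so R = 0.25 × exp[1007 × (1/300 − 1/T)]. The sensitivity is about 0.9–1.1% per kelvin across your range.

Might the laser make the particles hotter than the thermocouple reports? Cyclohexane absorbs much less at 980 nm than water does, leaving Yb as the main absorber. A 23 nm particle sheds heat so quickly that at 24 W/cm² it stays at the temperature of the surrounding liquid. Any general warming of the cuvette also reaches the thermocouple, so only the local excess in the beam counts. For a millimetre-scale beam in a freely convecting solvent, that is roughly a kelvin, or about 0.003 in the ratio, which is small beside the 0.09 change you are measuring.

Your three cooling runs should therefore overlap closely, giving a straight plot of ln R against 1/T with a slope near −1007 K.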